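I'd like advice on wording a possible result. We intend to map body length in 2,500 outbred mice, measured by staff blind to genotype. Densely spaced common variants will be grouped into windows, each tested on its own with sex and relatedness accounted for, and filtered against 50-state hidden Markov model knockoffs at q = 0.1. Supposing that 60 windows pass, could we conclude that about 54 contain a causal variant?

Measurer bias is what many would query, but blinding takes care of that. Your subtraction depends on something less visible, which is whether simulated comparators are a fair match for correlated candidates tested separately. Each candidate's score includes a share of its neighbours' effects. If comparators are less faithfully coupled to those neighbours, they lose too many contests, and an error estimate built on their wins is optimistic.

In your mice, a window riding on the same haplotype as a growth variant could pass while containing nothing causal. You would then have fewer than 54 real windows, and might read one locus as several.

For human sequence scored by marginal p-values, hidden Markov knockoffs can exceed the target even with 50 states and common variants, probably because of that weak coupling. Sequential regression knockoffs hold it under the same conditions. The evidence is from simulation and doesn't cover mice, so treat this as grounds for checking your generator and score jointly.

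Plant realistic causal effects in your own genotypes to create hundreds of traits, run the complete analysis, and average the fraction of selected windows without a causal variant, with empty lists counting as zero. Repeat at several distance tolerances, since lying near a causal variant is a weaker claim than containing one. If the strict rate stays within 0.1, you can offer 54 as a rough figure. If it doesn't, preferably rerun with five joint sets of sequential knockoffs, interpreting tightly linked variants together, and calibrate again. Without either check, write that 60 windows passed at a nominal 10% and that the true rate may be higher.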